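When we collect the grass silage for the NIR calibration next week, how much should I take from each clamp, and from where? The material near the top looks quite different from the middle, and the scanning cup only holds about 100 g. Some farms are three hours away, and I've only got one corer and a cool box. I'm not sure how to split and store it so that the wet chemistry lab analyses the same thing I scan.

Take about 1.5 kg per clamp, pooled from several cores, and split it back at the lab.

1. Take five to nine cores in a W across the clamp, as deep as the corer allows, and patch the sheet with silage tape. On an open face, sample several heights, but stay away from tall or undercut faces and use freshly cut loader material instead.

2. Bag the visibly different top layer separately. Discard rotten or mouldy material, but keep anything that would be fed as its own sample, since it widens the calibration range.

3. Double bag, squeeze out the air, label and chill immediately. Three hours is fine with plenty of ice packs. Clean and dry the corer between clamps.

4. Refrigerate and process within 24 hours. Chop to 1 to 2 cm, mix and quarter quickly, keeping about 500 g for analysis and freezing a spare.

5. Bring that portion to room temperature while sealed, scan three to five separate cup fills and average the spectra.

6. Rebag all the scanned material, freeze it and send that for wet chemistry, so the lab analyses what you scanned.

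If you can't scan promptly, freeze every sample and thaw them identically, mixing the juice back in. Ring the lab beforehand to confirm the weight needed and ask for dry matter corrected for volatiles lost in oven drying.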